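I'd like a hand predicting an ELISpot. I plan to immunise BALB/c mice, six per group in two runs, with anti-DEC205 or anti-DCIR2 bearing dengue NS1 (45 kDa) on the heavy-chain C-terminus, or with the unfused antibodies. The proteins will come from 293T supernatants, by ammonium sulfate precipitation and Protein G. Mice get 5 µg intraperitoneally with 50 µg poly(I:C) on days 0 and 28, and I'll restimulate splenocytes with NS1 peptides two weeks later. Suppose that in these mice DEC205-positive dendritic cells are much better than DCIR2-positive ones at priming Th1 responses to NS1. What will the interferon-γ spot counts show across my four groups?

Your prediction depends on each fusion delivering NS1 to its intended dendritic cells, so I would first consider whether two 45 kDa passengers could obstruct or misfold the antibody. To erase the difference, they would have to substantially impair anti-DEC205 binding. That is unlikely, because the heavy-chain C-terminus is at the opposite end from the binding sites and generally tolerates whole protein antigens. Secretion and Protein G recovery also offer some reassurance about folding. A gel and staining of receptor-bearing cells would confirm the preparations, but I would expect them to bind.

The other question is whether boosting with poly(I:C) could flatten the subset difference. Poly(I:C) favours Th1 responses, so the DCIR2 group may well respond. However, it would need to close a gap that you specify is large, and both groups receive the same adjuvant, which supports DEC205-positive cells particularly well. Two 5 µg doses are more likely to expand the better-primed population than to equalise the groups.

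I expect clearly the highest interferon-γ spot counts with anti-DEC205–NS1, and substantially fewer with anti-DCIR2–NS1, probably modestly above background but possibly close to it. Both unfused antibody groups should sit near their no-peptide background, since those mice never encountered NS1, and any response to the carrier will not be recalled by NS1 peptides. That ranking should hold in both runs, although absolute counts will depend on your peptides and cell input. Whole-splenocyte spots can include CD8 cells, so assigning them specifically to Th1 cells would take CD4 depletion or intracellular staining.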